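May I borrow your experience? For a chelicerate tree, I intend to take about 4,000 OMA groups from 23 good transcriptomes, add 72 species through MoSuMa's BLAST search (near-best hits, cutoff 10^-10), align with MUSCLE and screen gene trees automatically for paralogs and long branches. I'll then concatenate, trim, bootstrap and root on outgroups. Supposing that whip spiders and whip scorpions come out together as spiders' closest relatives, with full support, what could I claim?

Let's draw the result: whip spiders join whip scorpions, and spiders sit next to that pair. What could give us those two nodes if they were wrong?

We might first suspect paralogs. Spiders and their relatives share an ancient genome duplication, and near-best BLAST hits from incomplete transcriptomes can pick different copies that automated screening misses. But to build a false clade, those mistakes would have to favour the same grouping across many genes. Scattered copy loss and patchy recovery should mostly add noise, so we wouldn't expect them to manufacture this result.

Next we consider long-branch attraction, since a huge concatenation can give full support to a systematic error. That is a serious issue for mites, pseudoscorpions and the base of the chelicerate tree. Our three groups aren't especially fast-evolving, though, and anatomy independently unites them through features such as two pairs of book lungs in the ground plan and clasp-knife chelicerae. An artefact is an unlikely explanation here.

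So we can claim strong phylogenomic support for Pedipalpi as the sister group of spiders, together forming Tetrapulmonata. This corroborates an established hypothesis and favours it over the alternative pairing of whip spiders with spiders. If short-tailed whip scorpions, the Schizomida, aren't sampled, we should say that their usual position beside whip scorpions went untested. Gene concordance factors would show how widely the signal is shared, and we would judge the deeper chelicerate nodes separately.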